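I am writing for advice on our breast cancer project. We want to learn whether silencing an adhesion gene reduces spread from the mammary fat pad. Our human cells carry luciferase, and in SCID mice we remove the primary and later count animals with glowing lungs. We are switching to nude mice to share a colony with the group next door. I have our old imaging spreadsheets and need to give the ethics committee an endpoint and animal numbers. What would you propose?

The customary approach is to discount the old positive rate slightly and add animals. That assumes the deposits will remain large enough to detect. A different host can leave metastases common but tiny, so that control and silenced groups both read as negative.

I would propose histological incidence as the endpoint and request animals in two stages.

For stage one, give control cells to about ten nudes, with a SCID group if possible. Remove primaries at one fixed volume, noting whether the nudes take longer. After imaging, fix every lung regardless of signal. Examine regularly spaced H&E sections for the presence, number and size of deposits, using a human marker where uncertain. Cut deeper into negatives, and increase sampling if you find more.

For stage two, use the histological control rate a, the reduced rate b worth detecting, and their average m. Each arm needs [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)² evaluable mice for 80% power at two-sided 5% significance.

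Support comes from limited sarcoma work, and other groups' experience is mixed. If nearly all your pilot's tumor-bearing lungs glow, imaging may still serve.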